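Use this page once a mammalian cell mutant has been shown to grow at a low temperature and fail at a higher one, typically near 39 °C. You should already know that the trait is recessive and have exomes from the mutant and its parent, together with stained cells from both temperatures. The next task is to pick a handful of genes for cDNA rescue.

1. Carry forward every mutant-specific homozygous or hemizygous protein-altering variant, including truncations. The familiar missense-only shortcut loses mutants that completely lack a protein required just at high temperature.
2. Never demote a gene for being nonessential at 37 °C, because that label does not establish what hotter cells need.
3. Prioritize genes acting in or near the process that visibly fails. This trims the list whichever way the sensitivity arose.
4. Put both possible nulls and possibly unstable essential proteins on the rescue panel, since either can produce the same growth pattern.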